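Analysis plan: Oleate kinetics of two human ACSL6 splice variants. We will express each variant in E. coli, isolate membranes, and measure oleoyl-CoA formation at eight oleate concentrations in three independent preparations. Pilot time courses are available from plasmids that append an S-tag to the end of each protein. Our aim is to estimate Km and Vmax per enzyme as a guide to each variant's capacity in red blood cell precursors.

Constructs. The primary analysis will use enzymes with native C-termini. A short C-terminal tag can reduce ACSL6 activity per enzyme to around a tenth of that with an N-terminal tag, probably by hindering closure of the catalytic site. Because the impaired enzyme remains measurably active, good pilot data cannot validate our existing plasmids.

Each variant will be recloned as start codon, hexahistidine, short linker and full-length coding region, with a stop directly after the final native residue. We will retain the N-terminal segment, since its removal can alter velocity or apparent oleate affinity.

Controls. Support for the tag effect is limited, and findings vary among laboratories. We will therefore check it for each variant by assaying N-tagged, untagged and pilot constructs alongside empty vector. Each will be expressed alone, because C-tagged ACSL6 can suppress active enzyme in the same cells.

Quantification. A single antibody against a region shared by both variants will be used throughout. Bands near 70 and 140 kDa will be summed, as dimers survive mild SDS treatment.

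Assay. Triton X-100 will be held near 0.1 mM, since about 1 mM can halve activity. ATP will be titrated within 1–20 mM. Only reactions with less than 20% substrate conversion will be analyzed.

Estimation. Specific activity will be calculated as (sample rate − empty-vector rate) / ACSL6 amount. For each construct and preparation, we will fit v = Vmax[S] / (Km + [S]), allowing both parameters to vary because a tag might affect either.

Interpretation. N-tagged parameters will be applied to cells only if they agree with untagged parameters. Otherwise, the untagged estimates will take precedence. Pilot rates will not be rescaled by any fixed factor, and agreement with published C-terminal fusions will not count as evidence of native behavior.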